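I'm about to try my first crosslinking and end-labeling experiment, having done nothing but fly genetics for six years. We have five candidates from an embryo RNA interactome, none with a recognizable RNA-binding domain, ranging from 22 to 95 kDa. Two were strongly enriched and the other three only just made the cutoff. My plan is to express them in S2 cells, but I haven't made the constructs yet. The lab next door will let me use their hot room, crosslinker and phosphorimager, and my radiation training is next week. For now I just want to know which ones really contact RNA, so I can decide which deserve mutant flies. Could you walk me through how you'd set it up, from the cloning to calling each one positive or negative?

I'd clone all five with a GFP tag under the actin 5C promoter, since GFP nanobody beads tolerate harsh washes. Include GFP alone and a known binder such as Hrp48.

Transfect one 10 cm dish per condition. After three days, irradiate in cold PBS (254 nm, 150 to 300 mJ/cm², lid off), keeping unirradiated controls. Lyse with protease inhibitors, digest with high or low RNase I, immunoprecipitate, and wash with 1 M salt and 4 M urea. Label with T4 PNK and gamma-32P ATP, run a Bis-Tris gel, transfer to nitrocellulose, expose the whole membrane, then blot for GFP.

Call positives by a reproducible, UV-dependent band just above fusion size (add 27 kDa) that smears upward with low RNase. Weak hits may bind through a minor form, so check off-size label against a long GFP exposure and score matching bands separately. If they grow with lysate incubation, suspect cleavage after lysis. Negatives count only if the IP and positive control worked, and could still label poorly or bind in embryos.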